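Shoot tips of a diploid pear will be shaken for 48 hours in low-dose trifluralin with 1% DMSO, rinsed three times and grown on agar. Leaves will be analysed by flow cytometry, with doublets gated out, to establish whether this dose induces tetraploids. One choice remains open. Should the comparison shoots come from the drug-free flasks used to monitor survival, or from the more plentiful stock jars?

**Comments**

Clumped nuclei can mimic tetraploids, but your gating addresses that. My concern is that one comparison drops the means of delivery together with the active ingredient, which lets incidental effects pass as specific ones. Beetle larvae missing a digestive enzyme survive better even on a boiled replacement, probably because it feeds them, so an enzyme-free control overstates the value of catalysis.

Stock jars would similarly omit two days of immersion, solvent and agitation, and could flatter trifluralin. Those conditions alone can give tetraploids and mixoploids in one shrub species. Pear may or may not respond that way, so a low yield is evidence for the drug only if it beats the drug-free flasks.

1. Use those flasks, matching the 1% DMSO, 48 hours of shaking, rinses and subcultures.
2. Start enough tips for about sixty survivors per group.
3. Screen one shoot per survivor identically, counting tetraploids and mixoploids separately.
4. Use stock shoots to check for existing mixoploidy.
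5. Compare treated and control yields by Fisher's exact test, and report their difference with a confidence interval.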